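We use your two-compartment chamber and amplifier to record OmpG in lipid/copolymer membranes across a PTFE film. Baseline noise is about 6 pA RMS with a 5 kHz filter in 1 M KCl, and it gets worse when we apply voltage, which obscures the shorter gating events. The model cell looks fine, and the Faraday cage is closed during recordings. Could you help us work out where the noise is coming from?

The likeliest source is a slightly leaky or unstable membrane, because the noise grows with voltage and the model cell largely clears the amplifier. Please record at 0 and ±100 mV before adding OmpG, then repeat with lipid alone. Around 1 to 2 pA RMS at 5 kHz is a reasonable target.

- If the bare blend shows erratic current or seals below 10 GΩ, use a fresh mixture, renew the aperture pretreatment and reduce the polymer fraction. Quiet lipid-only membranes would support this diagnosis. If your pretreatment contains silicone oil, try hexadecane alone on a fresh film before reducing the polymer. Silicone oil can make DPhPC/PBD-PEO blends leak even when DPhPC alone seals, though other blends may differ.
- If both membranes show oscillations that grow with voltage, suspect vibration, which the cage does not block. Switch off stirrers and fans, and use an isolation table.
- If noise is already high at 0 mV, check capacitance and electrode resistance. Aim for roughly 100 pF or less with a smaller aperture and lower buffer levels, rechloride the electrodes, and clear bubbles from any salt bridges.
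- If noise appears only after insertion, it may be unresolved OmpG gating. Work near pH 7.5 to 8 and below 100 mV if your experiment allows.

Meanwhile, filtering a copy of the data at 2 kHz will help, though it attenuates events shorter than about 0.2 ms. If the noise persists, send us those raw traces with the capacitance and aperture diameter.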